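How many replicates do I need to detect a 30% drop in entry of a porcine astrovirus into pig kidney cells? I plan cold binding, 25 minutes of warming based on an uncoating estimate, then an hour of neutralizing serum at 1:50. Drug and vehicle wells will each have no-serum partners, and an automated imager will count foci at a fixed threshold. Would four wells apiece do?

Scorer bias usually comes up first in these threads, but fixed automated counting removes it.

Your power depends on the control signal, and that hangs on a time taken from another endpoint. Different ways of freezing a process can give very different apparent speeds, even reversing the expected order of steps. Sample far too early or late and a real difference nearly vanishes.

You are using uncoating to predict serum escape. My suspicion is that 25 minutes is early, so four wells could miss a working drug. Human astrovirus 1 needs around two hours for half-escape from serum, against about 43 minutes for genome release, and the explanation remains untested. Yours could differ, though: human metapneumovirus is mostly beyond antiserum's reach in ten minutes.

Get the timing from your own virus, cells and serum before choosing a replicate number. Run vehicle alone at 0, 5, 10, 20, 30, 60, 120, 180 and 240 minutes, with zero expected to be almost empty. Add earlier or later points until you bracket an escaped fraction of 0.5. Then repeat that interval on separate days and use its variation in your power calculation.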